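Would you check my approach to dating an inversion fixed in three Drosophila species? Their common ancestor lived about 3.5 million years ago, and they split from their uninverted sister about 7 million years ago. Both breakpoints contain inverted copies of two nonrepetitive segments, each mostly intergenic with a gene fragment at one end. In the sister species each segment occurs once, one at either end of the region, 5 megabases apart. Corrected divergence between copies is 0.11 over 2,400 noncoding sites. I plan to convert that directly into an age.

Your plan is sound. Copy divergence misleads when an inversion breaks between older tandem duplicates, which typically leaves a complete gene at each end. You have arbitrary fragments from two distant sites, each copied to the opposite breakpoint. That is what repair of staggered breaks at both ends produces, and splitting a tandem pair would not explain it. The copies and the inversion therefore share an age, and you can proceed as usual.

1. Finalize the alignment of both breakpoints with the two single-copy regions in the sister species. Mark where each duplicated segment ends, and keep only reliably aligned noncoding positions within those limits.

2. Calculate divergence per site between the copies, corrected for multiple substitutions. If the alignment is unchanged, this is your K = 0.11.

3. Apply T = K/(2r), where r is the neutral rate per lineage, about 0.011 per site per million years in Drosophila. The factor of two accounts for changes in both copies. You get 0.11/0.022 = 5 million years.

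4. Estimate the uncertainty by resampling blocks of the alignment and recalculating T. State that the rate is approximate and adds error beyond that interval.

5. Compare the result with the species tree. An inversion shared by your three species and absent from their sister is expected to be between 3.5 and 7 million years old. Your estimate falls comfortably inside that range.

6. Plot the inversion at 5 million years with its error bar, and show a diagram of the breakpoints so readers can see the basis for the date.

For the manuscript, you could write, "The inversion arose approximately 5 million years ago, as estimated from noncoding divergence between the segments duplicated during its formation. This age agrees with its distribution among species."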